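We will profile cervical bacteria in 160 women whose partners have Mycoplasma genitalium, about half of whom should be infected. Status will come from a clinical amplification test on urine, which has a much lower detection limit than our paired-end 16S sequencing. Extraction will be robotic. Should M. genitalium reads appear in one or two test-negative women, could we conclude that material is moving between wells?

This inference compares detection limits across different specimens. A limit says how little can be found in the tube, and nothing about whether the organism got there. With infection this frequent, some negatives are likely to be wrong: at 90% clinical sensitivity, about 9% of them. Cervical infections missed in urine could thus supply your reads, and you would blame the robot while keeping infected controls.

Chlamydial reads in test-negative women from high-prevalence cohorts can mostly be true infections. That rests on little evidence and may not carry over to M. genitalium, which 16S usually misses, so propose a check. Inspect blanks and neighbouring wells, then run replicate species-specific qPCR on separately extracted cervical specimens. Real infections should amplify, while women negative by both methods should seldom do so. Reclassify those confirmed before attributing anything to carry-over.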